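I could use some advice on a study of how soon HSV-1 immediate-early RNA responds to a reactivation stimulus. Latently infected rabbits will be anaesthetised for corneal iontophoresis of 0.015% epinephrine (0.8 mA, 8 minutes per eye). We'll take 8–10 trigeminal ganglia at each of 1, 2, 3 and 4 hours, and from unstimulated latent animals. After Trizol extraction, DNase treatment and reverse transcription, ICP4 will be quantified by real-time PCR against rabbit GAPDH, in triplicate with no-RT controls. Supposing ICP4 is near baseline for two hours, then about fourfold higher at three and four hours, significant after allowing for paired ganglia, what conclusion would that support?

It would support the conclusion that ICP4 RNA begins accumulating detectably in the ganglia between two and three hours after stimulation and remains elevated at four, consistent with an early step in reactivation. Infectious virus production would be a separate measurement.

A fall in GAPDH could raise the ratio, but to explain this result it would have to drop by about 75%, or two PCR cycles, within roughly an hour. GAPDH mRNA is abundant, has a half-life of many hours and comes from the whole ganglion, so a brief corneal stimulus is very unlikely to do that. With clean no-RT controls, you can read the rise as a real increase in viral RNA.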